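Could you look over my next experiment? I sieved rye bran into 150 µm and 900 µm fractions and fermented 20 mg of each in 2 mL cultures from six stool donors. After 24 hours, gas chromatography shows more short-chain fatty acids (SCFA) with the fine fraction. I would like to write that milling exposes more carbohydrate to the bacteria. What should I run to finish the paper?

Run inert particles before making that claim. Even particles that feed nothing can modestly raise SCFA, finer ones more, possibly by providing attachment sites.

1. Prepare washed 150 and 900 µm glass beads at 0, 20, 100 and 500 mg per 2 mL.
2. Give all these tubes glucose, since starved cultures would hide the effect. Use 5%, where you should still expect fine above coarse above none at 24 hours. Add a second series with glucose adjusted to match your bran's SCFA yield.
3. Alongside, repeat both brans and a bran-free control in minimal medium with 0.05% glucose.
4. Inoculate at 1% from overnight cultures of your six donors, and incubate anaerobically at 37°C for 24 hours.
5. Fit SCFA ~ bead size + bead mass + (1 | donor).
6. Compare the fine-minus-coarse gaps for beads and bran at similar area, using 6 × mass / (density × diameter). Any subtraction is approximate.

Glass can leach alkali, so check pH in sterile and inoculated tubes and try a second material. Results are mixed across labs, so let your own bead measurements decide how much to qualify the claim.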